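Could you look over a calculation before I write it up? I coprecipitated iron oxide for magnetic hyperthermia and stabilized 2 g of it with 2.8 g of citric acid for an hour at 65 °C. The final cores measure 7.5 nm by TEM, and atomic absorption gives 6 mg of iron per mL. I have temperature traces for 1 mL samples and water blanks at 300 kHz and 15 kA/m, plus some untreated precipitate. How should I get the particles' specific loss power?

You need one more measurement, because 6 mg/mL is probably not the concentration of iron that produces your heat. A citric acid treatment that warm and concentrated can convert roughly half of the iron into soluble complexes and ultrasmall fragments. Atomic absorption detects them, but they hardly respond to your coil, so your specific loss power (SLP) could come out about twofold low. Here is what I would do.

First, measure the spontaneous moment of the finished fluid. Load an accurately known volume into a sealed magnetometer cell, freeze it at 250 K and collect moment against field to roughly 5 T. Remove the cell and water signals, fit a line to the linear high-field data and take its intercept, m₀. Do not substitute the largest measured moment, which contains a contribution from the etched iron.

Second, convert this to magnetic oxide concentration using c = m₀/(σ × aliquot volume). A specific magnetization σ of about 50 A·m²/kg is reasonable for your 7.5 nm cores. Bulk values of 76–92 would push SLP too high, and a value from coated powder needs correcting for the coating's weight. With moment in A·m² and volume in m³, c is numerically in mg/mL.

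Third, multiply the sample's heat capacity by its warming rate, allowing for your blanks and for heat loss, to get P in watts. For your 1 mL samples, SLP = P/(0.001 × c) in watts per gram of oxide. Divide by 0.70 to express it per gram of magnetic iron.

Fourth, compare with your assay through F = 0.70c/6. Disperse the untreated precipitate without citrate and find its F using its own iron assay. Anything far from one calls σ or a calibration into question. A low F in the treated fluid should be backed by a positive high-field slope and an upturn in field-cooled magnetization at low temperature.

Publish F, σ and your field conditions with the SLP, carrying through the uncertainty in σ. The extent of etching is hard to predict, so repeat this for every batch.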